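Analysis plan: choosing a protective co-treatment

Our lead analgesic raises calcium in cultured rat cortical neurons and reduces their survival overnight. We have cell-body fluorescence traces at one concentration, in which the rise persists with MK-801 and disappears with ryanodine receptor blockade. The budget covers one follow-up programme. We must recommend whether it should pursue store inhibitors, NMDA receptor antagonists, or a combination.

NMDA receptor antagonists will remain candidates until influx has been assayed directly. Store-rich somata can give exactly this pattern while substantial calcium enters elsewhere, probably through dendrites, so the existing traces could steer us away from a useful treatment.

We will cross vehicle and several analgesic concentrations with four conditions: no blocker, 0.5 µM MK-801, 200 µM ryanodine plus 2.5 µM bastadin 12, and both treatments. MK-801 must first be shown to block a glutamate response.

The deciding endpoint will be ten-minute ⁴⁵Ca uptake. Because blockers shift basal uptake, we will calculate fractional block as 1 − (analgesic with blocker − blocker alone)/(analgesic − vehicle).

To test the presumed location, we will report background-corrected ΔF/F₀ near one and five minutes for somata, neurites, and total cellular area, using masks fixed from baseline images and verified with NMDA. Imaging and uptake will not be merged into source percentages.

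If MK-801 reduces evoked uptake, antagonists will advance to survival testing regardless of the somatic traces. If that uptake also survives store blockade, the routes are probably separate, and we will recommend testing the combination. Store inhibitors will advance alone only if neither assay shows MK-801 sensitivity across the range.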